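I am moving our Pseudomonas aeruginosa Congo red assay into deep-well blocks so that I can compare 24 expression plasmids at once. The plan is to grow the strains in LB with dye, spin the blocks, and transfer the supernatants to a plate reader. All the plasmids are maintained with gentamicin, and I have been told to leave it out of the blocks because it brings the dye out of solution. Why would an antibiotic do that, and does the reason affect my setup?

The likely reason is charge. Gentamicin carries several positive charges and Congo red is negatively charged, so they probably pair into an insoluble complex. Whatever the chemistry, gentamicin precipitates the dye in liquid LB, a finding that comes from practical experience and not from a controlled comparison. Spinning a block brings that solid down with the cells, just as spinning a tube does, and the reader reports the paler supernatant as though polysaccharide had bound the dye.

The explanation does not change your setup, because removing the drug works whether it acts alone or with help from salts or pH.

Keep gentamicin in the cultures you use to maintain the 24 plasmids. At harvest, plate samples with and without it to see what fraction of cells kept the marker, since a lost plasmid can make an active construct look inactive. For the blocks, prepare one batch of LB with 40 µg/mL Congo red, any inducer and no gentamicin. Use it for every strain and the cell-free reference wells, and make the dye-free blank without gentamicin too.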